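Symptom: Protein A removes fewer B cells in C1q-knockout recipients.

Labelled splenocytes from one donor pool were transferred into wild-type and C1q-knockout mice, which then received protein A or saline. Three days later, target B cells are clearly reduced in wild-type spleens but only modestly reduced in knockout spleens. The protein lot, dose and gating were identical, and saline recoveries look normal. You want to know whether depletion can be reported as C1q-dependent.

Likely causes: Protein A acts through complexes with the recipient's IgG, and lifelong C1q deficiency may alter that IgG. Poorer complexes could therefore explain the entire gap. Matching total IgG does not exclude this, because subclasses range from supporting full depletion to supporting none detectable.

Remedy: Repeat with the same IgG supplied to both genotypes.

1. Pre-bleed for total IgG and subclasses.
2. Cross genotype, protein A or saline, and added IgG or none. If mice are scarce, keep the four supplemented groups.
3. Inject 1 mg of one batch of polyclonal human IgG intraperitoneally, 24 hours before transfer. Monoclonals risk fatal reactions on challenge.
4. Challenge four hours after transfer. Harvest at 72 hours, confirm serum IgG, and check that IgG alone spares the cells.
5. Calculate 1 − (treated target recovery / mean saline recovery) within each genotype and IgG condition. Report the genotype gap with a confidence interval.

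Interpretation: A persisting gap makes a direct role more plausible. A closed gap means C1q is not required under these conditions. Added IgG could hide a modest contribution, so try a submaximal challenge if that matters.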